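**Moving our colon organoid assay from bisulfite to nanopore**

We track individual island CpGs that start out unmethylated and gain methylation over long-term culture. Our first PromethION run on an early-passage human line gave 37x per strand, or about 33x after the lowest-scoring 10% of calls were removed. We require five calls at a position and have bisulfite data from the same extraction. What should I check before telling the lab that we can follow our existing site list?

**Accepted answer**

Find out how many of your listed sites still have five calls. The healthy 33x average cannot tell you, because low scores gather at specific CpGs and can wipe out nearly all their calls. Something like 10% of island positions can disappear at your depth. They seem to be mainly unmethylated, which is exactly the starting state you need. Evidence on both points is limited, so let your own run decide.

Leave the genome-wide cutoff fixed and join the stranded counts onto your complete list, keeping zeros. Sort sites into those that never had five calls, those that fell below five through filtering, and those that survived. The middle group divided by the whole list is your filter dropout. Break it down by GC content and promoter class, and use the passing counts for power calculations.

Next, mark survivors that lost over 10% of their calls, and see whether conclusions hold without them. Inspect bisulfite values for vanished, marked and unmarked sites individually. A correlation over shared sites can look excellent while your targets are missing. If too many are, evaluate a different caller or a relaxed cutoff before switching.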